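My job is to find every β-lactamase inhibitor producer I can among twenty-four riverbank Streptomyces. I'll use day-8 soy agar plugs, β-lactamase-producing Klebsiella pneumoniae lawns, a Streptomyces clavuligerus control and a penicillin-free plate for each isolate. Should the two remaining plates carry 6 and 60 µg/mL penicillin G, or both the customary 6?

Most people would fear mistaking antibiotics for inhibitors, but the penicillin-free plate will flag those. What catches my attention is that the customary dose earned its place with powerful producers. A setting adequate for them can leave weaker ones short of any visible effect. In neuron cultures, a guidance protein can repel one population while another seems indifferent, responding only when given about fivefold more.

A low-yielding isolate would be my seemingly indifferent population. The enzyme it spares could probably still remove a small amount of penicillin, so the lawn would grow and I'd lose a candidate.

I'll use both doses, then. Inhibitors that go unseen at 6 µg/mL can give clear zones at 60, and neither a duplicate nor a handsome control zone would tell me. The high plate takes 100 µL of 60 mg/mL stock per 100 mL of agar. Provided its lawn is confluent and sterile plugs clear nothing, I'll keep isolates that give zones only there.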